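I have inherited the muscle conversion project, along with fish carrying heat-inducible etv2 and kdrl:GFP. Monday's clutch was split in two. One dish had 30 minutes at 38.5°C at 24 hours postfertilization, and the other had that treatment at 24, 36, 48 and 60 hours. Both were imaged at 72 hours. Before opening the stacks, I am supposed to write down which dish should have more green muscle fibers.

These images arise because heat releases a burst of Etv2, which switches on kdrl in fast fibers while they are competent, at roughly 22 to 30 hours. The protein fades within about eight hours, but the transcript lingers, so the second dish experienced something close to sustained exposure. Normally Etv2 rises at specification and then falls.

My prediction is therefore plenty of green fibers after one shock and essentially none after four. Reasoning that more activator means more target would give me the wrong order. The later shocks recruit no new fibers and can erase the first response.

I will count fibers over the same somites, then inspect the intersomitic vessels and hearts, expecting dim vessels and edema in the second dish. I also need siblings without inducible etv2, shocked four times, to exclude heat damage. The evidence is qualitative and the mechanism unsettled, so claiming cell death would require tracking and apoptosis staining.

If we move to human cultures, I will also test several days of continuous ETV2, with and without withdrawal, because those cells can convert that way.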